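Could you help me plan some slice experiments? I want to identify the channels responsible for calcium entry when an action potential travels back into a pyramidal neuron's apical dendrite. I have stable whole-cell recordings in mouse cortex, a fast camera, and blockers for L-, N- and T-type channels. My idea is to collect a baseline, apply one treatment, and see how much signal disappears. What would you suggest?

Measure the spike at your dendritic imaging site under every blocker, alongside the calcium. The signal that disappears approximates a channel's share only if the drug is selective and that spike stays the same.

In proximal apical dendrites of mouse layer-5 cells, expect ML218 plus NNC 55-0396 to remove roughly a third of the calcium while also lowering the spike, so substantial T-type influx doesn't follow. N-type block can instead add calcium, because BK potassium channels lose their activation and the spike widens. Other labs' findings are inconsistent, so establish the direction and size yourself, and recheck whenever you switch species, cell type or location.

1. Acquire calcium signals at about 20 kHz with 2 mM Cal-520FF. Fit a product of sigmoids to ΔF/F, and take its derivative for the current's timing.

2. Acquire voltage at the same position with identical drug delivery, in other cells if necessary. Fill with JPW1114 for 30 minutes, then repatch with dye-free solution. Sample at 20 kHz, correct for bleaching and average about four sweeps. You needn't convert to millivolts, but you cannot substitute the somatic trace.

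3. Check spike height across 8–10 cells. Then line up the peaks, take drug minus control, and compare the 0–0.5, 0.5–1 and 1–2.5 ms post-peak windows with prestimulus noise. First-window widening points to tight BK coupling, whereas L-type block tends to act later.

4. Whenever you see early widening or more calcium, give 1 μM iberiotoxin first and the blocker second. Work out 1 − (signal in both)/(signal in iberiotoxin), which applies to the widened spike. If the blocker's effect flips sign, coupling is supported. If it gives a similar reduction either way, BK probably distorts little.

5. Whenever the spike gets smaller, report that along with the calcium loss, leave the share open, and try a chemically unrelated drug.

For any treatment lacking voltage data, give only a drug-sensitive fraction, note possible spike effects, and don't rank the channels.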